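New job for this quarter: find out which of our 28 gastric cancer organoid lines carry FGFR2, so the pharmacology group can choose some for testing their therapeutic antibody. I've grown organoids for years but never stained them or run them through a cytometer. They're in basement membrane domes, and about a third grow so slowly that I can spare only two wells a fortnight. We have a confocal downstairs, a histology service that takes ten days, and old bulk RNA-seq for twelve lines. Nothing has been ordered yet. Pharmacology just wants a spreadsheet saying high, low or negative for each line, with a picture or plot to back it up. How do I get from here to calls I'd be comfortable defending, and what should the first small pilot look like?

I'd make the calls by live-cell flow cytometry, since the drug needs surface FGFR2. First ask pharmacology whether their antibody is specific for FGFR2b, and request some for staining. Order a matched isotype, fluorescent secondary, viability dye, cell recovery solution and Accutase, and obtain SNU-16 or KATO III as a positive control, plus a verified negative line.

Pilot three fast growers with high, middling and minimal FGFR2 RNA. Dissolve the domes cold for 30 to 60 minutes, dissociate briefly and stain on ice for 30 minutes, titrating around 1 to 10 µg/mL. Aim for 5,000 live single cells. Include positive cells with and without Accutase to catch epitope damage, and check whether two wells yield enough.

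Then fix your cutoffs before screening. Reasonable starting points are under twice the isotype's median fluorescence for negative, over tenfold for high, and low in between, adjusted against your controls. Record percentage positive too, so mixed lines stand out.

Test two passages per line and attach histogram overlays. Start expanding slow growers now, using whole-mount confocal staining alongside lines already scored if yields stay poor, and flag those calls as provisional. Confirm pharmacology's shortlist and borderline lines with isoform-specific qPCR or one batch of immunohistochemistry. For the latter, choose an antibody to the extracellular domain, since one against the cytoplasmic tail may miss splice variants that the drug still binds.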